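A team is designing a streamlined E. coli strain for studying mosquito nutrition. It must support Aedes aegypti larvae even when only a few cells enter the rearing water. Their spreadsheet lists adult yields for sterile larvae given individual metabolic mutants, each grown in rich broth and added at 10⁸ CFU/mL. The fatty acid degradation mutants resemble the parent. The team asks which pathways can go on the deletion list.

Question 1: Does the spreadsheet justify deleting fatty acid degradation?

No. A heavy inoculum can conceal a pathway's contribution, probably by delivering nutrients that a few founding cells would have to make from the diet.

Question 2: What should precede the list?

Compare washed mutants and parent at 10³ and 10⁸ CFU/mL, confirming that the parent works at both. Count bacteria in water and larvae.

Question 3: Which pathways qualify for deletion?

Choose those whose mutants proliferate and colonise normally at the low dose, with confidence intervals excluding a meaningful loss of adults on the intended diet.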